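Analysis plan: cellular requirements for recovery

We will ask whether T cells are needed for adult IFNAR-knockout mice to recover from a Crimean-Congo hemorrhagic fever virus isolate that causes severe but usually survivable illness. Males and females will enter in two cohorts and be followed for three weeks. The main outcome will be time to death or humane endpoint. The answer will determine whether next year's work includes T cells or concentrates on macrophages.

Rationale. Comparing only combined depletion with controls could send the project the wrong way. With at least one such isolate, most mice of this genotype die when either CD4 or CD8 cells are removed, whereas mice lacking both survive better and do not die significantly more often than controls. Because findings are not uniform across laboratories, we will test that ordering in our colony.

Allocation. Each cohort will contain isotype, anti-CD4, anti-CD8 and combined groups, randomized within sex. Each depleting antibody will be given at 200 µg intraperitoneally on days −2, +3, +10 and +17 relative to infection. Isotype antibody will equalize the total dose.

Verification. Additional mice assigned in advance will provide liver on day 8 for flow cytometry, to confirm that only the intended subsets are removed.

Outcomes. We will record survival, daily weight and viral RNA in liver and spleen on day 21. Combined depletion deepens and lengthens weight loss and raises late RNA without a clear RNA difference on day 8, so early tissue cannot replace late tissue. Late values will be reported as RNA in survivors, with no claim about infectious virus.

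Comparisons. We will first compare each single depletion with the combination. If either gives worse survival, we will replicate that finding and estimate each subset's effect against isotype. This will identify survival effects without establishing their mechanism. If the combination is as harmful or more so, the single groups will show whether one subset dominates or the two compensate.

Decision rule. Before enrollment we will define the smallest worthwhile effect on each outcome. A nonsignificant test will not count as equivalence. Changes confined to weight or clearance will lead to work on T cells in recovery. T cells will stay in next year's program unless confidence intervals exclude worthwhile effects on all three outcomes.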